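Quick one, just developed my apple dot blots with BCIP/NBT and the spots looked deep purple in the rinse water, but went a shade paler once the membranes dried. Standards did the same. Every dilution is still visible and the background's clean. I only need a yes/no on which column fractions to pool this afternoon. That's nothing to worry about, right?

Right, that's nothing to worry about. The BCIP/NBT precipitate normally looks paler on a dry membrane, because the membrane scatters more light once the water has gone. With every dilution visible and a clean background, you can go ahead and pool your positive fractions.

If one looks borderline, rewet the membrane in water to bring the colour back, and photograph it wet for your records.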